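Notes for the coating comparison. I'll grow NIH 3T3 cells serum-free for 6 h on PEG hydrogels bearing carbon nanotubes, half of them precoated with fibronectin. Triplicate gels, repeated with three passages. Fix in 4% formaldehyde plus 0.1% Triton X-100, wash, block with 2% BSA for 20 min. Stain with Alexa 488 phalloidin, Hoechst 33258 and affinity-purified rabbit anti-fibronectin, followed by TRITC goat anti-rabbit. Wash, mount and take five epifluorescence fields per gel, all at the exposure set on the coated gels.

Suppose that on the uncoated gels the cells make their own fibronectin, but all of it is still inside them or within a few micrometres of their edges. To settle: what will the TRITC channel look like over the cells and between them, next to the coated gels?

Over six hours, a cell on your uncoated gel settles, makes fibronectin in its endoplasmic reticulum, passes it through the Golgi and deposits some nearby. Formaldehyde then crosslinks that protein while Triton opens the membranes, so the antibodies can reach both the internal and external pools.

Those antibodies also meet the nanotubes, and could stick there and mimic a coating. To spoil the comparison, though, that binding would have to rival the specific signal from a fibronectin layer. PEG adsorbs little protein, BSA occupies much of the exposed carbon, and your primary is affinity-purified, so faint background is more likely. A cell-free uncoated gel stained alongside would show its level. Nanotubes can also quench nearby dyes, but fibronectin and two antibodies should hold much of the TRITC far enough away to remain visible.

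At your fixed exposure, expect the uncoated gels to show clearly TRITC-positive cells, with granular perinuclear staining and perhaps short fibrils or patches at their edges, separated by nearly dark gaps. The coated gels should fluoresce between cells wherever there are coated nanotubes, as well as over the cells. The cells may look similarly bright on both, so the clearest difference will be between them.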